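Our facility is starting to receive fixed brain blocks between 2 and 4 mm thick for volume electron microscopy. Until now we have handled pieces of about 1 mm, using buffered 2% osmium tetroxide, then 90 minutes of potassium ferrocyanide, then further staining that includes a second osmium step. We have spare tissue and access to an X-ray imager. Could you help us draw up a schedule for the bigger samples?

Give the first two baths independent timings. For osmium, estimate time t from depth x using t₂ = t₁(x₂/x₁)², taking about 22 hours at room temperature for a 4 mm punch as your reference.

The ferrocyanide bath matters most. Keeping it at 90 minutes risks gradients, but automatic scaling ignores its ability to leach osmium, beginning at the exterior. Very long room-temperature exposure can even make tissue fall apart.

Look first for a validated protocol matching each sample, and use it from start to finish. For 2 mm brain, 17–22 hours at room temperature with subsequent osmium can give strong, uniform contrast. Mouse hemispheres and whole brains can be handled with a protocol combining long rinses and 48–72 hours at 4 °C. Those times do not transfer to a warm bench.

Where nothing matches, run a pilot.

1. Split an osmicated spare to verify that its centre is stained.
2. Put matched blocks in buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 and 24 hours. Give them all identical later processing, including the second osmium.
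3. Immobilise one in a sealed vial of the bath and record an X-ray projection roughly every minute. Correct for illumination and solution background, then plot absorption by depth and time.
4. Measure its height as well. Shrinking 2% in each direction increases density by about 6% with no extra metal.
5. Examine the periphery and centre of each block by electron microscopy, because absorption cannot demonstrate membrane contrast. Pallor at the rim or around vessels, or surface crumbling, suggests excessive exposure. Faint central membranes suggest too little.
6. Adopt the briefest bath that gives adequate contrast wherever users will image.

Evidence on when damage begins is thin. Some labs encounter it beyond about 12 hours while others go longer successfully, so inspect edge and core even with an established recipe.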